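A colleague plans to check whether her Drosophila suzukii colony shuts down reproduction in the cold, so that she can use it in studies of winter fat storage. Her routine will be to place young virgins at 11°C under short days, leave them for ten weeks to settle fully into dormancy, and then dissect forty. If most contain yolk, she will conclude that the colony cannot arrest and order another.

A single late dissection could reject a usable colony. In the Canton S strain of D. melanogaster, deep arrest passes even while the cold continues: yolk is present in about half at 1–2 weeks, under a tenth at 3, half at 6–9 and some 70% at 12. Her species may behave quite differently, since even w1118, another melanogaster strain, lacks that trough.

She should randomly divide one cohort among weeks 1, 2, 3, 6, 9 and 12, with four or more vials of about ten females each time. She should stage ovaries blind, count any oocyte at stage 8 or later as yolk, and include newly eclosed and mature warm-reared females as scoring checks.

Is this certain to give her a week of deep arrest? No. It shows the curve if the vials agree, but the colony may have no such week.

She should map the curve before judging the colony, then sample at a dip or within a lasting low stretch, and replace the colony if yolk only climbs.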